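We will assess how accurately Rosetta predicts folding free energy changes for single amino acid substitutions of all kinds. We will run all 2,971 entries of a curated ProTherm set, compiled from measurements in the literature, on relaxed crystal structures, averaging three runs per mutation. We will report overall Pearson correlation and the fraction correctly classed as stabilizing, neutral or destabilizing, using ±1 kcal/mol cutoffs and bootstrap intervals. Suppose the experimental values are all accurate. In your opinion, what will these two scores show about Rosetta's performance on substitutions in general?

The first thing I would ask is how these 2,971 mutations differ from substitutions in general. Even with perfect measurements, a literature collection reflects what people chose to make and could measure. That means many alanine scans and large-to-small hydrophobic changes, concentrated in a few small, well-behaved proteins. Of the 380 possible substitution types, many are sparsely covered, particularly those introducing proline, charge or bulk into the core. Curation for quality does not correct this.

The imbalance would be harmless if Rosetta performed equally well across types, but that is unlikely. Truncating a buried side chain mainly removes packing, which Rosetta models reasonably well. Burying a charge or inserting a larger residue depends on desolvation and structural rearrangement, which it handles less reliably. The overrepresented cases are therefore often the easier ones, and common enough to shape both scores. Averaging three runs will not cancel these systematic errors, and bootstrapping reproduces the same skewed mixture.

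The outcomes are also unbalanced. Mutations stabilizing by more than 1 kcal/mol are a small minority, so Rosetta could miss nearly all of them and still classify respectably. Pearson correlation can likewise be carried by the contrast between mild surface changes and large core cavities.

The two scores will therefore describe performance on ProTherm's particular mixture, probably overstating accuracy across substitutions of all kinds and concealing the weakest categories. The size of that gap needs a breakdown to establish. Run the full set, but report correlation, error and counts by substitution class and burial, along with precision and recall for each stability class and a majority-class baseline. Then add a score balanced or reweighted across substitution types, bootstrapping by protein, and state which categories are too sparse to judge.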